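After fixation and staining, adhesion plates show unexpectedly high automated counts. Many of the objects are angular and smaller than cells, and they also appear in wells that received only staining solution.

The objects are most likely stain precipitate or crystals. Their angular shape fits, and their presence in stain-only wells rules out the cells as the source. Make fresh staining solution, pass it through a compatible 0.2 µm filter just before use, and keep the wells from drying during staining.

The causes worth checking, in order, are these:

1. The stain already contains particles. Old, cold or concentrated stocks can precipitate. Bring the stock to room temperature and dissolve it fully before diluting. For antibodies or dyes that bind filters, spin at 10,000 g or more for ten minutes and use the supernatant.

2. Crystals form on dilution or in the well. Check the recommended diluent, since some dyes, including concentrated Hoechst and DAPI, dissolve poorly in phosphate buffer. Keep plates covered and rinse promptly after removing the stain.

3. The buffer or plate contributes debris. Dried PBS leaves angular salt crystals, so use fresh, filtered buffer and image wet, or finish with a water rinse if the plates are read dry.

To separate these quickly, inspect an unused well, a well of buffer, and wells containing old and freshly filtered stain, both immediately and after the usual incubation and washes. Particles present immediately in only the old stain implicate that solution. Particles that develop later suggest precipitation or drying. If they appear without stain, replace the buffer or plates, and if only the stained wells stay dirty despite these fixes, replace the dye stock.

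You may be able to rescue the existing plates with gentle extra washes and reimaging. Set a minimum object size and a roundness filter using the stain-only wells, apply the same settings throughout, and check several fields against manual counts. Avoid simply subtracting the blank count, because precipitate rarely settles evenly. Where crystals obscure cells, repeat the assay, keeping a stain-only well on each plate.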